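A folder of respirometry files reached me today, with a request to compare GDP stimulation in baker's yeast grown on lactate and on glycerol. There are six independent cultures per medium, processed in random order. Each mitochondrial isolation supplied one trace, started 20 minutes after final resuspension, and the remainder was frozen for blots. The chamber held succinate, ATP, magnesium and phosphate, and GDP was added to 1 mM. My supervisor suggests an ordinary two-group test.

Before averaging, I want to know where each measurement fell in the life of its preparation. When several aliquots are drawn from one fresh stock, GDP can raise respiration around 2.3-fold the first time and only around 1.25-fold thereafter. Mixing those two kinds of response distorts a comparison even when the order is balanced. With such files I would set the initial trace apart and look for stable controls.

Here, though, every isolation contributed a single trace at the same 20-minute mark. All my values are first responses at a matched age, so there is no mixture to untangle and no reason to ask for plateau runs. My supervisor's suggestion stands.

I'll calculate the GDP rate minus baseline for each culture, per milligram of protein, and plot all the points. Then I'll compare the media with Welch's t-test and give the difference with its confidence interval. In the legend I'll call the quantity the initial GDP response at 20 minutes, since that is what these files measure.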